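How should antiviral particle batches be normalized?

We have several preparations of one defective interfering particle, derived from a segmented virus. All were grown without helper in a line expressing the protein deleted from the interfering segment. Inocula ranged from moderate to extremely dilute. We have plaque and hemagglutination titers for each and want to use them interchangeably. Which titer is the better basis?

The telling detail is that your line supplies the deleted protein. The interfering segment is then optional, and neither titer has to follow it. Particles without it probably multiply after very dilute inoculation, when co-infection rarely restores it. Equal titers can conceal a more than tenfold gap in suppression.

Compare the batches by interference in non-complementing cells, challenging at a multiplicity around 0.01, since heavy challenge masks differences. Read plaques on non-complementing cells too, because hemagglutination counts defective progeny.

Support this with replicated RT-qPCR of released particles. Divide deletion-junction copies by the mean of two essential segments. A reduced ratio with agreeing references suggests loss. Check every segment for additional deletions by RT-PCR, although a clean result cannot exclude loss.

For future batches, screen production multiplicities tenfold from 0.1 to 0.0001, harvesting at each plaque peak. Pick on interference, supported by RNA and titer together, and repeat after seed or scale changes. This rests on indirect evidence from a single influenza system, so confirm it with your construct.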